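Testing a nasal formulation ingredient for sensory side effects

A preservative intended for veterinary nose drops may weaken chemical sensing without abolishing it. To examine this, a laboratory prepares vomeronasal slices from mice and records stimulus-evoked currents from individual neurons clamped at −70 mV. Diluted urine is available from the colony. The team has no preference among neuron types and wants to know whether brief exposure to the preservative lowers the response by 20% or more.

Begin by finding apical neurons that respond to 10 nM E1050, or 17β-estradiol 3,17-disulfate. Expect to reject about nine cells in ten, and possibly far more. The reward is a current of roughly 500 pA, in which the effect of interest is about 100 pA. Colony urine at 1:100 excites more cells but yields only 2–4 pA, so a real side effect could vanish in noise and the preservative be wrongly cleared.

Because support for such large responses is narrow and comes from mutant mice, verify their size and stability locally before testing the ingredient.

Prepare the steroid fresh from DMSO stock and keep the solvent equal throughout. Deliver 5 s puffs, spaced for full recovery, and measure the peaks' coefficient of variation, CV. Collect enough puffs per condition, n, to bring CV × √(2/n) under about 0.07. Divide each cell's mean treated peak by its own control mean, subtract the ratio from one, and look for recovery after rinsing.

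The conclusion covers steroid-sensitive apical neurons. Basal V2R neurons require a different stimulus.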